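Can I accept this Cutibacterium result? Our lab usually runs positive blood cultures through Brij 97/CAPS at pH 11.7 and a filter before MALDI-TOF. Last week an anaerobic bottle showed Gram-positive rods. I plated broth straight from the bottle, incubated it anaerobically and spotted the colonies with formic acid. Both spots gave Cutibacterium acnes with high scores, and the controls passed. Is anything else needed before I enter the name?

Accept the identification and report it as usual. Trouble with C. acnes arises when it goes through that alkaline buffer and filtration, which reportedly dissolves the cells, thick wall and all, and loses their contents. Your colonies came from untreated broth and met neither buffer nor filter, so that loss cannot have happened. Two strong matches with passing controls need no recovery experiment. Labs report differing results with the direct preparation, so check it with seeded bottles if you ever want to rely on it for this species.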